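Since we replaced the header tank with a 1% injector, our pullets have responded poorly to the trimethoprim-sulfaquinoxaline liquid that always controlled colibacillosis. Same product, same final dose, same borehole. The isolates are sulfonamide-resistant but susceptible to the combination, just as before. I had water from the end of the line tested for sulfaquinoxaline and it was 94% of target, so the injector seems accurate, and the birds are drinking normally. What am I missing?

Most likely the trimethoprim is precipitating in your stock container or lines. A 1% injector needs stock 100 times stronger than the header tank held. Trimethoprim dissolves to only about 0.4 g/L in plain water, and your stock probably contains several grams per litre, with the product's solvents too diluted to hold it. Sulfaquinoxaline stays dissolved in the alkaline mixture, so it can read 94% while the birds receive little except the drug your isolates resist.

To check, assay both drugs in the stock and at the end of the line, early and late in the life of one batch. Meanwhile, mix stock at your usual strength in a clear jar, alongside another at drinking strength, and leave both overnight at shed temperature. Haze, crystals or sediment in the stock alone would support precipitation, but stock that looks fine can still deliver too little trimethoprim.

The quickest fix is to medicate from a temporary tank at the old dilution, made fresh daily. For the longer term, ask the manufacturer for the maximum stock strength, or for a formulation validated for 1% proportioners. Alternatives are a chemically compatible pump that meters the product neat, or a higher injection rate with weaker stock, although even 5% may not be enough. Don't acidify the stock, since that precipitates the sulfaquinoxaline, and don't rely on stirring or an organic diluent to keep the trimethoprim dissolved. Clean the container, filter and lines before restarting, and retest both drugs at the drinkers after any change.

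If both drugs arrive on target, check that the stock lasts the whole dosing period and that the dose per kilogram matches current bird weights. After that, have fresh cases examined for underlying disease such as mycoplasmosis or infectious bronchitis.

Speak to your vet now about retreatment and withdrawal periods, particularly if the pullets are near lay. They have already had nearly a full sulfaquinoxaline dose, so increasing or immediately repeating it risks toxicity.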